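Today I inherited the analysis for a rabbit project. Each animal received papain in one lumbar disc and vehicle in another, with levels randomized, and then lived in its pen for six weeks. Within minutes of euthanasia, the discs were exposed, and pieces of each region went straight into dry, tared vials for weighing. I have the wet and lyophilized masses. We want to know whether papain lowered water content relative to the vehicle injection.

I should use the ordinary paired comparison of papain with vehicle. The case that would worry me is whole discs resting in culture medium, where the control outer annulus can take up water and make treated tissue look dry. Labs disagree about that swelling, so anyone culturing discs should check it against day 0 tissue from the same animals. These discs, however, went from the rabbit into dry vials. They had no bath to swell in, and vehicle is the right reference for our question.

I will calculate water (%) = 100 × (wet − dry)/wet for each piece, keeping nucleus, inner annulus and outer annulus separate. Within each rabbit I will subtract vehicle from papain, then report the mean differences with confidence intervals adjusted for the three regions.

If an interval lies wholly below zero, I will conclude that papain lowered that region's water content relative to vehicle. If it spans zero, I will report how large a change remains plausible. No extra group is needed.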